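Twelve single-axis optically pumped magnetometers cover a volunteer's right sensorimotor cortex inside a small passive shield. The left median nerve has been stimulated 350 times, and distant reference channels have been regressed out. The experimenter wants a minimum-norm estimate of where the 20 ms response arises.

A sensor reads a leftover uniform field b along its own axis. Stacking unit orientations into N therefore gives y = Ls + Nb + noise, for lead field L and sources s.

Since M = I − N pinv(N) satisfies MN = 0, My = MLs + projected noise. This is first-order homogeneous field correction. Invert using ML at rank nine.

Locally, brain fields resemble Nb, so amplitudes may halve, yet interference can shrink more. Hence compare baseline-subtracted peak magnitude over baseline standard deviation with and without M. Keep M if that ratio improves and localisation remains plausible.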